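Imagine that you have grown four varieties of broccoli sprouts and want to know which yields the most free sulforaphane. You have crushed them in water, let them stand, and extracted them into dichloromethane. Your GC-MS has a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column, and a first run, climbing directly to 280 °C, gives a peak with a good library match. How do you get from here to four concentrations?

Stop the oven at 150 °C and wait for sulforaphane to come out. With helium at 1.5 mL/min, spend one minute at 60 °C, climb at 10 °C/min, and stay at 150 °C for 14 minutes, or longer if the peak hasn't finished. Then bake out at 280 °C.

Why wait? Heat turns sulforaphane into 3-butenyl isothiocyanate, and exposure time matters. The molecule hurries through a 225 °C inlet at 20:1 split, losing under 1%, and survives a 290 °C transfer line. Cooling those does nothing about its minutes in the column.

Now, product made in the inlet starts out together and gives a sharp, early peak. Product made along the column smears into a hump just ahead of sulforaphane. So inject pure standard in full scan and follow m/z 113 from start to finish. If you find a hump with the product's spectrum, elute cooler. Calibrate against an internal standard once it is gone.

The evidence for column loss is only qualitative. Your column may tolerate something faster, but first compare the hump and the internal-standard response ratio against the 150 °C program.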